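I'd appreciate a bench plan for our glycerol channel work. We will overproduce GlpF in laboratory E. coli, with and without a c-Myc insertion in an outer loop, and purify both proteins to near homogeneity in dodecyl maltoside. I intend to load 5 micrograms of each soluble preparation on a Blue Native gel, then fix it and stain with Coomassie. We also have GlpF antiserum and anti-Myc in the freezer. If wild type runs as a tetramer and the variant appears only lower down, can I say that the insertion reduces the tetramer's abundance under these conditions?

A native gel separates intact assemblies, but which ones you see depends on how you detect them. With antibodies, that can mislead. For the overproduced, c-Myc-tagged bacterial channel P66, one mutant's full-size complex goes undetected by polyclonal antiserum yet appears with anti-tag. That is why a missing band on a native immunoblot calls for a second probe.

Your readout is Coomassie staining of micrograms of purified protein. The dye needs no antibody binding site, and a tetramer making up a substantial share of that load will stain. You can read the gel in the ordinary way.

1. Purify the two proteins in parallel, keeping buffer, detergent concentration and handling time the same.
2. Clear both preparations by centrifugation, measure the protein in the supernatants and bring them to equal concentration.
3. Mix 5 micrograms of each with native sample buffer and the same amount of Coomassie G-250 additive. Keep them cold, with no SDS or heating.
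4. Load neighbouring lanes of a 4–16% native gel alongside native markers, and run it under your standard conditions.
5. Fix, stain and destain until the background is clear. Scan without saturating the bands.
6. Use the wild-type tetramer as your position reference. Bound detergent and dye shift membrane proteins relative to soluble markers.
7. Subtract background, then divide the tetramer signal by the total GlpF signal in each lane to obtain an approximate tetramer fraction.

If wild type is mainly tetrameric and the variant's protein lies in the lower band, report that the insertion reduces tetramer formation or stability under your purification and gel conditions. That wording covers both subunits that never joined and complexes that came apart during handling. Leave the antibodies in the freezer and run the stained gel.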